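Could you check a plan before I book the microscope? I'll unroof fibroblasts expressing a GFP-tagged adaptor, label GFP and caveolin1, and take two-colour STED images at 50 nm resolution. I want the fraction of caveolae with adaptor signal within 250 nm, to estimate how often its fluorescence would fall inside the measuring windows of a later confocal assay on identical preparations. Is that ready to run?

Counting signal around a landmark sweeps in whatever occupies the adjacent structures, and that causes trouble when the count is taken to mean membership. Caveolae often have clathrin coats next to them, so a clathrin-bound adaptor can pass for a caveolar protein. Anyone claiming that it belongs to caveolae would need to label clathrin too.

Some of your signal may well come from those coats. But you are asking how often fluorescence falls inside a window, and an adaptor on clathrin contributes light just as one on a caveola does. Identifying its owner couldn't change your answer.

Run it with two colours as planned. Locate each caveolin1 centre, score above-background adaptor signal within 250 nm, and report the positive fraction as the share of windows containing adaptor.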